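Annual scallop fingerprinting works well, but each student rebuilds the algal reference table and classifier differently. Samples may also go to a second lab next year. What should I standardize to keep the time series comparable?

Freeze one versioned reference table and one script that everyone uses. Fix the amino acid set, source groups, centring, priors and software versions, and include a test dataset with expected results. Archive uncentred values and chromatograms, so you can reprocess every year together now and whenever the references change.

For the measurements, write down the tissue, sampling season, hydrolysis, derivatization and correction for added carbon. Make a large batch of freeze-dried, homogenized scallop, store aliquots frozen, and take one through every batch alongside an amino acid standard mixture.

Before changing labs, confirm that the new one reports your whole amino acid set, since losing one can merge sources, such as diatoms and prasinophytes without isoleucine. Have both labs run these materials and about ten samples spanning your range. Compare each amino acid separately, because centring only removes offsets shared by all of them. Correct consistent differences, and retain spare tissue in case agreement is poor.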